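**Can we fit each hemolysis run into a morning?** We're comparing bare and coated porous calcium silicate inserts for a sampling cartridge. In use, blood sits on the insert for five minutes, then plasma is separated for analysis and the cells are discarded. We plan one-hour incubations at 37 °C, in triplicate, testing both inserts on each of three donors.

**Best answer:** Donor variability won't confound this, since every donor supplies both groups.

A short test of a reactive ceramic does invite another objection, because an early cutoff can mistake delayed damage for none. Bone scaffolds of this family can pass at an hour and lyse many cells by the next day, probably through continued ion exchange.

But that matters only if the cells are still around to be damaged. Yours are removed after five minutes, so the test already outlasts their real exposure twelvefold, and later lysis cannot reach the plasma.

Book the mornings. Run your one-hour triplicates with the ordinary saline and water-lysed controls and insert blanks, then compare inserts within each donor and report the contact time.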